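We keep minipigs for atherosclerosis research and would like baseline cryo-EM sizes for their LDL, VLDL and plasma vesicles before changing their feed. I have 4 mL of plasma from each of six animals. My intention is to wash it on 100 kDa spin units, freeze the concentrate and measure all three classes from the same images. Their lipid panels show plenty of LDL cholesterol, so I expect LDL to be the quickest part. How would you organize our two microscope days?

Split each sample, using a 35 nm size exclusion column for VLDL and vesicles and a separate density ultracentrifugation, piloted first, for LDL. NMR is an alternative for LDL if validated for pigs.

Abundance will not make LDL visible in your concentrate. The filter keeps immunoglobulins, fibrinogen and part of the albumin despite washing, and the image superimposes them all. The number of overlapping molecules is roughly number concentration × particle footprint × ice thickness. For undiluted human plasma in 100 nm ice, that means about fourteen albumins per LDL. LDL fades into the grain, and measured sizes skew upward. The column clears this protein but depletes LDL and HDL too, which is why you need two preparations.

1. On day one, record aligned direct-detector movies at about 0.55 nm per pixel, −5 µm defocus and 32 electrons/Å². Confirm that bilayers are resolved.

2. Screen each preparation for its own target. If you also freeze filter concentrate, pass thin vitreous ice showing filled 30–80 nm VLDL spheres without bilayers. Expect granularity and only occasional vesicles near 50 nm, and call 18–25 nm candidates putative.

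3. Test for masking by imaging purified LDL in buffer and the same amount spiked into concentrate. The evidence is qualitative and comes from healthy human plasma under one imaging setup, so the loss in pigs is unknown.

4. Use pilot counts to set thresholds and image numbers for day two.

5. Train vesicle segmentation on bilayers, adding liposomes as examples, because whole-particle models miss rare large vesicles. Measure diameters with a Hough circle transform.

6. Validate detection against manual annotations from every preparation, since accuracy on clean samples may not carry over.

Report each class with its preparation. Flag vesicles above 200 nm as possibly flattened, and do not treat counts as plasma concentrations, because particles can adhere to carbon.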